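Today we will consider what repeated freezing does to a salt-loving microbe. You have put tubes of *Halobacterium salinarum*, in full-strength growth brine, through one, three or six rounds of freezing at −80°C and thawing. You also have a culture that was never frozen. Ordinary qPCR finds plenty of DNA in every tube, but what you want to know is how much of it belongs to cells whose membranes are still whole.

Propidium monoazide, or PMA, enters damaged cells and, after illumination, stops their DNA from amplifying. Unfortunately, salt weakens it, and this organism's S-layer seems to get in its way. In brine, a wholly dead sample can look about 3% alive. Yet adding water risks bursting the survivors.

The solution is to support the cells with sucrose, take the S-layer apart with EDTA, and amplify about 580 bases. Expect more than ten cycles of dead-cell suppression. Forget the EDTA and you get around six. Use 100 bases and you get around three.

Start by saving aliquots for plating and live/dead microscopy, and kill a control at 70°C for ten minutes. Pellet each sample and gently resuspend it in 0.5 ml of 2 M NaCl, 25 mM KCl and 15% sucrose. Go no lower in salt. Add 5 µl of 0.5 M EDTA made in that buffer. Ten minutes later, look at your live control, since heated cells are round already. If you still see rods, increase the EDTA.

Now divide each sample into 0.25 ml halves and bring one to 50 µM PMA. Keep both dark for ten minutes, shaking occasionally. Put them in a 24-well plate on ice, inside a foil-lined box, half a centimetre from 470 nm LEDs. Illuminate with gentle shaking for forty minutes, adjusting for your lamp with the controls. Vortex 5 µl in 45 µl of water for a minute, and use 1 µl per 10 µl reaction.

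Subtract undyed Ct from dyed Ct. Live cells should give almost zero, and killed cells ten or more. Your intact fraction is roughly 2^−(sample difference − live difference). Calibrate with known mixtures, and give ranges for modest losses, because half dying means just one cycle.

Finally, this recipe comes from a single strain, and thawed survivors might tolerate it poorly. Your saved aliquots let you check.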